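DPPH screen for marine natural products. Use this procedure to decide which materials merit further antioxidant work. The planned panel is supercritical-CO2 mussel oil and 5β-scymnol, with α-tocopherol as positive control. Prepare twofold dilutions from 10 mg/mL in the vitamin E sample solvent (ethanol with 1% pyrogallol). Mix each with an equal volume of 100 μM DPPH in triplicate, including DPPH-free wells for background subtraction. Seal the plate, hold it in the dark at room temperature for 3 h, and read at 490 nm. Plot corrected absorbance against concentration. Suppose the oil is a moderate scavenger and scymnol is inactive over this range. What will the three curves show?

The solvent contains pyrogallol, which is added to protect vitamin E from oxidation and is itself a powerful radical scavenger. At 1% it is roughly 80 mM, so each well holds about 40 mM pyrogallol against 50 µM DPPH, an 800-fold excess. Reduction by the ethanol is negligible, since it is a standard DPPH solvent in which the colour lasts for hours in the dark. The pyrogallol, however, will consume all the radical almost on mixing, and its concentration is the same at every dilution.

All three curves will therefore be flat and nearly superimposed at the fully bleached level. Oxidised pyrogallol may leave some yellow-brown absorbance at 490 nm, but this will not track sample activity. The moderately active oil, inactive scymnol and α-tocopherol will be indistinguishable, and against DPPH in clean ethanol all would appear highly active.

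Prepare fresh stocks and dilutions in pyrogallol-free ethanol, and include solvent-plus-DPPH wells to define zero scavenging. Tocopherol should then bleach at low concentrations and the oil at higher ones, while scymnol stays at the control absorbance.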